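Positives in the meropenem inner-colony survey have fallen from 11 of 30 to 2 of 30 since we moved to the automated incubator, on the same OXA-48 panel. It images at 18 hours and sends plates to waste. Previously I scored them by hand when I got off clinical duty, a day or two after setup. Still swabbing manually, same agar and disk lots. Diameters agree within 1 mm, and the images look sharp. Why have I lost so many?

My best bet is the shorter incubation. You used to read at roughly 24 to 48 hours, and in OXA-48 producers inner colonies can be invisible overnight yet appear by about 40 hours, because the subpopulation grows slowly near the disk. The zone edge is set much earlier, so diameters would still agree.

To check, have the plates diverted from waste and score the same ones at 18, 24 and 40 to 48 hours. Use the nine or so lost positives, the two current positives, a few consistent negatives and E. coli ATCC 25922. Add a disk with 10 µg meropenem plus 5 µg avibactam if you can. Swab duplicates from the same suspensions for the old incubator, and inspect both sets by eye at 18 hours too.

If colonies appear later in both sets, timing explains it, and you can extend the protocol or finish incubation offline. If you see colonies at 18 hours that the image misses, adjust the lighting and background, since even sharp images can hide translucent pinpoints. If only the old incubator yields them at matched times, check temperature, humidity and that both use ambient air. Should neither set produce them, return to the original frozen stocks, because unstable subpopulations can disappear with passage.

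The control zone should stay clear throughout, which argues against drug decay alone. Repeat the run if it doesn't. A clear combination zone suggests the colonies depend on the enzyme, but they could still be survivors growing where it has destroyed the drug. Pick a few per isolate, confirm their identity, and compare their meropenem MICs with the parent's after minimal drug-free subculture. Population analysis on freshly poured meropenem agar is the fallback for ambiguous isolates, and the evidence you would need to claim heteroresistance.

For the survey, keep 18 hours for diameters and add a fixed 40-hour read for inner colonies, though the best duration isn't settled. Score clear zones read only at 18 hours as undetermined and those still clear at 40 as screen-negative, without pooling the old and new rates. If you recorded setup and reading dates, look at those first, because positives clustering among the two-day reads would support this explanation before you plate anything.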